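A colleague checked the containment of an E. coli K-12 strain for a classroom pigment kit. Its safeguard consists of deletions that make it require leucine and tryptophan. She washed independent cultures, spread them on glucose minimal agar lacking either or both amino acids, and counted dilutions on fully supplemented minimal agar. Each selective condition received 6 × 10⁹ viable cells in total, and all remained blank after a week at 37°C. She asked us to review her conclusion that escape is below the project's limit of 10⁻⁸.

The usual approach is to count colonies on ordinary agar lacking the required nutrient, and its flaw is that it misses any escapee that the agar cannot keep alive. That matters when the nutrient is a cell-wall precursor, such as D-alanine or diaminopimelate. Escapees may then have weak walls and probably burst, so a parallel count on medium containing sucrose and magnesium is needed.

This strain requires leucine and tryptophan, which it uses to make protein. Its supply of wall precursors is intact, so that reason for expecting fragile escapees is absent. Her ordinary plates are appropriate, and the review follows the standard steps.

1. Check that the medium is selective. Minimal agar is correct, since LB would supply both amino acids.
2. Check the inocula. Washing removed leftover supplement, and independent cultures allowed for the chance timing of mutations.
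3. Check that each requirement was challenged. She omitted the amino acids singly as well as together, so one sound barrier could not hide the failure of the other.
4. Check the denominator. She measured viable cells on the supplemented version of the same agar.
5. Check the incubation. A week gave slow colonies reasonable time to appear. Any colony would have needed restreaking on the same selective agar, but there were none.
6. Calculate the limit. With no colonies, the 95% upper bound is three divided by the viable cells plated. Here that is 3/(6 × 10⁹), or 5 × 10⁻¹⁰, for each condition.

The bound is twentyfold below the project's limit, so her conclusion stands without further plating. She should report it as an upper bound, together with the medium, temperature and incubation time. How long the cells persist in a discarded kit is a separate question that would need its own measurement.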